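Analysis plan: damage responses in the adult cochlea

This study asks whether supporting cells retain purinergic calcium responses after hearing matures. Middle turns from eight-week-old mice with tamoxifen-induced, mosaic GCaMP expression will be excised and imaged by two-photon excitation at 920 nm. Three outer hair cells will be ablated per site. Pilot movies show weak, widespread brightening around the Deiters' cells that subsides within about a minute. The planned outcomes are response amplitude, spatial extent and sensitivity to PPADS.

Every outcome will be judged against identically ablated littermates lacking GCaMP. Injured epithelium can brighten without an indicator, with a similar duration and a similar direction of response to PPADS, so recovery and drug block cannot answer our question. Because this happens only intermittently, we will use several negative animals, matched for age, turn, imaging depth, laser power, detector gain and lesion size. The phenomenon is thinly documented, and we will assume no amplitude in advance.

GFP immunostaining will establish which cells express the sensor. Using standard-deviation projections, we will separately outline expressing cells, their non-expressing neighbours and diffuse patches.

Traces will be corrected by subtracting a region that stays quiet. F₀ will be the mean of the 30 seconds preceding ablation, with ΔF = F − F₀. We will report both ΔF/F₀ and ΔF, because low baselines in negative mice inflate the ratio. An event must exceed baseline by three standard deviations and subsequently decline. We will also inspect cells individually, as averaged brief transients can resemble a diffuse glow.

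Diffuse activity will be measured by counting pixels above one fixed threshold chosen from baseline noise. We will subtract the preceding 30-second running mean from that count and integrate positive deflections. The deflection directly after ablation will be omitted, and regional traces will cover that interval.

Each cochlea of either genotype will receive one lesion before PPADS and another at a fresh site during treatment. Additional cochleas will receive two drug-free lesions to estimate order effects. Differences will be calculated within cochleas, since pooling can obscure them.

We will conclude that adult calcium responses persist only if brightening follows expressing cells and clearly exceeds that in negative littermates. Purinergic dependence will additionally require a larger drug-induced decrease than in those littermates. If controls are incomplete, conclusions will refer to fluorescence alone.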